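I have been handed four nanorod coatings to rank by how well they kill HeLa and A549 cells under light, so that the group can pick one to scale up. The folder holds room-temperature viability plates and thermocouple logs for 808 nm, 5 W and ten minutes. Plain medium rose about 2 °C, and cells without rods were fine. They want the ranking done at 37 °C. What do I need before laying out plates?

The ranking only means something if light alone spares the cells, and I should expect that 5 W no longer will. Starting at 37 °C can cut tolerable power roughly three- to fivefold, which would put me around 1 to 1.7 W. At the old setting, all four coatings could look excellent because the laser was doing the killing.

I am tempted to say that 37 plus 2 is 39 °C, a negligible thermal dose. But that calculation can pass a damaging exposure. The cell layer may be hotter than the thermocouple, and injury begins around 41–45 °C. That explanation is unproven, and the size of the drop has little evidence behind it, so I must measure it here.

First, I will expose rod-free cells of each line at 37 °C, using the final plate, volume, heater and ten-minute exposure. I will start at a tenth of the old power: 0.5, 1, 1.5, 2 and 2.5 W, plus zero. Starting at a third could miss every safe setting.

Second, at 24 hours I will calculate viability as (irradiated signal − blank) / (unirradiated signal − blank), with controls kept on the heater equally long. I will also count cells and stain for death, since wells can lose cells without showing dead ones.

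Third, I will take a power below the first decline in the more sensitive line, requiring 90% viability across three experiments. A nonsignificant difference is not enough.

Fourth, I will find a concentration at which every coating is nontoxic in the dark, load the cells and wash off unbound rods. Each coating gets untreated, laser-only, rod-only and combined wells, and only the last should lose viability.

Then I can rank the coatings, recording starting temperature and irradiance, which is power divided by beam area. The lower power may well still kill loaded cells efficiently.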